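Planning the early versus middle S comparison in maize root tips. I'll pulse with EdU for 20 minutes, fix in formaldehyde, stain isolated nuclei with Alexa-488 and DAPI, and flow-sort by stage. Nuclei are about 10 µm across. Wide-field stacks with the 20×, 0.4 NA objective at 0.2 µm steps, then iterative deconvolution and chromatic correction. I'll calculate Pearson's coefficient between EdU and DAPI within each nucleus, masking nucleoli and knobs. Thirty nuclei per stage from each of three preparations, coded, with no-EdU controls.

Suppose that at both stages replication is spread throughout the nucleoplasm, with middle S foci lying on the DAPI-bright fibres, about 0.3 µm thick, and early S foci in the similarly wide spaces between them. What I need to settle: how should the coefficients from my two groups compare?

On the biology alone, I would expect middle S to correlate positively with DAPI and early S to correlate weakly or negatively. But Pearson's coefficient is calculated on the image, so I need to check whether this objective can separate fibres from spaces.

With 0.4 NA and emission near 520 nm, lateral resolution is roughly 0.61 × 0.52 / 0.4, or 0.8 µm. Fibres and gaps of 0.3 µm repeat every 0.6 µm, while the finest period the lens transmits is about 0.65 µm for Alexa-488 and 0.58 µm for DAPI. Essentially no contrast survives at the spacing that matters. Axial resolution is roughly 6 to 10 µm, most of the nuclear diameter, so each voxel also averages many fibres and gaps in depth.

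Could the processing rescue it? Steps of 0.2 µm only sample the same blur more finely, and deconvolution cannot reliably restore detail the lens never passed. It may instead sharpen noise into convincing foci. Chromatic correction and no-EdU controls would reveal none of this.

What remains is coarse structure. Since replication fills the nucleoplasm at both stages, both channels will be brighter through the thick centre and dimmer at the edges and around nucleoli. That shared shape drives a positive correlation even after masking. Irregular, larger patches of chromatin might leave middle S slightly higher, but differences in labelling brightness could shift the coefficients as much.

So I expect both groups to give similar, positive coefficients, probably fairly high, with little of the real contrast between stages. That would not mean they replicate the same chromatin. I would switch to a 60× or 100× oil objective near 1.4 NA, giving roughly 0.23 µm lateral and 0.6 to 0.8 µm axial resolution, with pixels around 70 to 100 nm and deconvolution, or use 3D structured illumination. Middle S should then score clearly higher than early S.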